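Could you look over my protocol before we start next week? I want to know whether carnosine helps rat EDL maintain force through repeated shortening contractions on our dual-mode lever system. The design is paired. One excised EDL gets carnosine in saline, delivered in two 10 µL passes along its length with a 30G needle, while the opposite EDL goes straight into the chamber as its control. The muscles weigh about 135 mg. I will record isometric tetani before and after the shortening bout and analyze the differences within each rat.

Inject the opposite muscle with vehicle. Pairing removes differences between rats, but your design punctures only the treated side. Expect that alone to remove around 30% of maximal force, far more than such a thin needle suggests. Harmless carnosine would look damaging.

1. Begin with a pilot of untouched, dry-needled and saline-injected muscles, all handled for the same time. Dry needling against untouched measures puncture damage, and saline against dry needling measures the fluid's contribution, which should be negligible. If it is large, review the solution and volume.

2. Make those comparisons at 100–200 Hz, because weaker stimulation can miss the deficit. My estimate has a narrow evidence base, so adopt the ratio your rig gives.

3. In the main experiment, match the number, length and direction of the tracks on both sides. If force is inadequate, try a single or shorter track before cutting the volume.

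4. Divide each final tetanus by that muscle's post-injection baseline, and compare carnosine with vehicle within rats. Present N/cm² too, since better retention can coexist with a weaker muscle.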